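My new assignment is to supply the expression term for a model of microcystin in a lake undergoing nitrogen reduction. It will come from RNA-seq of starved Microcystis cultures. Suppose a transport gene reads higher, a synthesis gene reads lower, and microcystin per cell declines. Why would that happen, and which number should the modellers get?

That split is real in one nitrogen-deprived strain, where still other genes show no detectable response. Picking one could give the model the wrong sign. The cause is unsettled: internal promoters, early termination and uneven decay are untested ideas, or all the mRNAs might fall, masked by antisense reads and limited sensitivity. I'll want strand-specific readings for every gene through starvation and recovery, though that design hasn't been benchmarked against lighter sampling. The modellers will get each gene's trajectory separately, and I'll have them anchor the model to measured product per cell.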